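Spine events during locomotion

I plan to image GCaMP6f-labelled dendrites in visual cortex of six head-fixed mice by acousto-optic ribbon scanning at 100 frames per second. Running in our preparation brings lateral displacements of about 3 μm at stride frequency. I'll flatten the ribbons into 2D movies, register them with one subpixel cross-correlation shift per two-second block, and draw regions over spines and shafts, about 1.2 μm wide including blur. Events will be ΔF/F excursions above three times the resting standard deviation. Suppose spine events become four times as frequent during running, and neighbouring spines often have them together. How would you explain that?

One shift per two-second block cannot correct movement at stride frequency. Each block contains 200 frames and several strides, so registration aligns their average position and leaves the roughly 3 μm displacement largely intact. That is more than twice the width of your regions.

Spines will therefore leave their regions, while bright shafts and neighbouring structures move in. A threshold set from quiet resting data will readily count the upward swings as events. Neighbouring spines move together, so their false events will often coincide. Residual motion is my leading explanation for both the fourfold increase and the synchrony. Real changes may lie underneath, but these counts cannot establish them.

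Register every frame instead, separately for each ribbon segment if necessary, and check that residual displacement is well below a spine's width. Discard frames in which the target leaves the ribbon or focal plane. Then recount events, looking for GCaMP6f-like decays without locking to the stride. Only if the effects survive should you consider clustered inputs or shared dendritic signals.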